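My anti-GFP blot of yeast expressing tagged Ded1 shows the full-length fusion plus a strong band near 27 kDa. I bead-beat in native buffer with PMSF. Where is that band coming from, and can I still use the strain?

That band is almost certainly free GFP, most likely clipped from the fusion during lysis, and the strain is probably fine. Bead-beating in native buffer releases vacuolar proteases that PMSF alone doesn't fully block. Ded1's disordered ends are easily cut, while the tightly folded GFP survives at about 27 kDa.

The quickest test is to split one log-phase culture and compare your usual lysate with a denaturing prep. Resuspend about 5 OD units in cold 20% TCA, bead-beat, pellet the precipitate, wash with cold acetone and heat in SDS sample buffer, adding a little Tris base if it turns yellow. Run an untagged strain alongside to exclude a cross-reacting band.

If the band largely disappears with TCA, the cleavage happened in the tube and you can carry on. When you need native extracts, add a full protease inhibitor cocktail including pepstatin A, plus 1 mM PMSF just before use, since it decays quickly in water. Beat in 30 second bursts with rests on ice. For stubborn cases, cryogenic grinding or a pep4 deletion background helps.

If the band persists, the GFP is being released in the cells, usually by vacuolar turnover in starved or dense cultures. Look for vacuolar fluorescence and repeat with cells kept below OD 0.6 for several doublings. Should it remain strong even then, sequence the tag junction and try an independent isolate, or retag with a different linker or at the other end.

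A little free GFP is acceptable for scoring localization, but a lot raises the diffuse background and undermines FRAP or measurements of the fraction in granules. Also compare growth with the untagged parent at 30°C, in the cold and at your experimental temperature. Ded1 is essential, so normal growth with the fusion as the only copy is good evidence that it works.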